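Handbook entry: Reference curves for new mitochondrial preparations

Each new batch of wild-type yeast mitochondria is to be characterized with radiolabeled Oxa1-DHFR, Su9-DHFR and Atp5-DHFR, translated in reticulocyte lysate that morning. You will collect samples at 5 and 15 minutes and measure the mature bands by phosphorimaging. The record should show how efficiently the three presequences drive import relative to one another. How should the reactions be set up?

1. Skip the common ammonium sulfate and urea pretreatment. It lowers Oxa1 and Su9 import and raises Atp5 import, hiding Oxa1's advantage over Atp5.
2. Add lysate last, at 1% by volume, to prewarmed, energized mitochondria, because Oxa1-DHFR aggregates when left warm and dilute without them.
3. Stop on ice and digest with proteinase K to remove external protein. Include controls without membrane potential to confirm import.
4. Divide protected mature signal by input to allow for unequal translation. Record untreated values for all three, even though denaturation would brighten Atp5.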